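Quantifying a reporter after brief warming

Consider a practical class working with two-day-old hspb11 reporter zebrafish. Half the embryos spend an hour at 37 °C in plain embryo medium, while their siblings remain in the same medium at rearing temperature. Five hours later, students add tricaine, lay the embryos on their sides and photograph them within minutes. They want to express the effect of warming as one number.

Divide the mean trunk fluorescence of the warmed embryos by that of their unwarmed siblings, and report this as fold induction. Tricaine spoils such a comparison when it is present during heating, because the reporter appears to depend on the muscle activity that warmth provokes. These embryos, however, could move throughout treatment and the following hours. They met the anesthetic only at the microscope, after fluorescent protein had had time to accumulate. The ordinary calculation is therefore sound, and the class needs neither a correction nor a repeat.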